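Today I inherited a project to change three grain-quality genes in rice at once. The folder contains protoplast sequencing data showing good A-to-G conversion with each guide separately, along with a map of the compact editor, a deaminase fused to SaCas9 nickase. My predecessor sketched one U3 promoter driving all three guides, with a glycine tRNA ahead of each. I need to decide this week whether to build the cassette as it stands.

The only parts I might question are the tRNAs. If this were an enhanced, RuvC-dead Cas12j-8 editor in HEK293T cells, I would begin without them, because that editor can work from a transcript of repeats and spacers alone. But the map says SaCas9. Cas9 does not cut a chain of sgRNAs apart, and even its natural arrays depend on tracrRNA and a host RNase. The tRNAs have a real job here, giving the plant's RNase P and RNase Z places to cut. I will build what was sketched.

Each of the three units will consist of a tRNA, a validated spacer and the SaCas9 scaffold, with one terminator after the last unit. I will check for stretches of T that could end transcription early and for unwanted assembly sites. Then I will join the units by Golden Gate cloning and sequence the whole insert, since repeated parts can misassemble. Before starting stable transformation, I will confirm editing at all three genes in protoplasts, with the single guides as positive controls.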